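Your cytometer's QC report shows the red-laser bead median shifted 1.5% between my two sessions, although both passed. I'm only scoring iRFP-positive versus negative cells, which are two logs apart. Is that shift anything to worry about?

No, a 1.5% shift is ordinary day-to-day variation, and both sessions passed QC. Your populations differ about 100-fold, so it won't meaningfully change which cells score as positive.

Keep the same detector settings, check that your negative control still falls below the gate in each session, and go ahead and compare the percentages without any correction.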